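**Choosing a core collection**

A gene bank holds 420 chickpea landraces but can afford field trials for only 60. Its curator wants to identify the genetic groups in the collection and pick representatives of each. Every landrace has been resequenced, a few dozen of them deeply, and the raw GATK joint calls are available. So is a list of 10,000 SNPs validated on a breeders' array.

A hurried selection could miss distinct groups and favor landraces whose apparent novelty is calling error. This can happen when the whole array list guides variant quality score recalibration. Some valid markers are poorly measured by the collection's reads. The model learns from them, the sensitivity target forces the threshold down to include them, and the accompanying false SNPs obscure population structure.

The decisive precaution is to look up each marker in the raw calls and exclude it if QD < 2, FS > 60, MQ < 40 or SOR > 3. Use this reduced list for truth as well as training, with a prior of 13. Recalibrate the full raw callset, take the 99.9% tranche, and only then compute principal components.

Because the benefit has not been widely tested, confirm the grouping against stringently filtered, completely genotyped SNPs from the deep samples. If groups that are separate there run together in the recalibrated data, try a stricter tranche. Once the groups are stable, divide the 60 places among them.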